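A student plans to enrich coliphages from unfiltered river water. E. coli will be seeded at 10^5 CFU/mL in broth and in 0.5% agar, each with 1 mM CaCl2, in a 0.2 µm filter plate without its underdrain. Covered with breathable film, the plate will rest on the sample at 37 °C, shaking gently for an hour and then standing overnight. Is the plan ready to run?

The inoculum may look thin, but E. coli grows fast, and this density does at least as well as a much heavier one.

The weak point is that each small culture lies between two permeable layers. A cover that passes gas lets vapour out, and also lets air in to replace any liquid draining through the floor. A bath underneath cannot be counted on to restore the loss.

With a loose lid, wells of this kind lose volume, broth gives lower titres, and soft agar can give no phage. Evaporation, drainage or both are probably responsible. Breathable film has not been tested, but it permits both, so the student risks overlooking phages that the river really contains.

One change is needed: the cover should be adhesive PCR film, pressed tightly onto every rim without straining the membranes. Ventilation is dispensable, as phages reach closed wells unaided by evaporation, and even aerobic hosts can support enrichment in them. The plate and sample then go into a lidded tray with Parafilm around its joint. Before using river water, the student should run a known phage at 10^6 PFU/mL, looking for titres near the reservoir's in host-free wells and well above it with hosts. Any fall in well volume means that the seal needs fixing.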